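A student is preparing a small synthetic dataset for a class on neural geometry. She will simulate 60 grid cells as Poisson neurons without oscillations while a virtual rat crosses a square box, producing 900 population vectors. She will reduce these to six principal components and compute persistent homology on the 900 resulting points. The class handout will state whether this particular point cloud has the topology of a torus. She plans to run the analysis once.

**Question 1. When can a single analysis of grid cell activity give a misleading verdict about a torus?**

It can mislead when time points are discarded before persistent homology, because the rule for keeping them affects the barcode. In rats foraging in an open field, random time points give a much weaker torus than the most active population vectors. Poisson simulations without oscillations respond in the opposite direction and look clearer with random points. Even one rule applied equally to both can therefore decide which looks better. In that situation, you run both kinds of data under both rules and see whether the ranking or verdict moves by more than the spread across random draws.

**Question 2. Does the student need that comparison?**

She does not. Her simulation produces 900 vectors, and all 900 enter the calculation. Principal component analysis reduces the number of coordinates describing each point, but it removes no time points. Choosing the 900 most active vectors or drawing 900 at random without replacement would return exactly the same cloud. Her claim also concerns only this dataset, so there is no need for an oscillating simulation to bring it closer to a recording.

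**Question 3. How should she proceed?**

She should arrange the activity as a matrix of 900 time points by 60 cells, project it onto six principal components, and calculate the pairwise distances. She should then compute persistent homology through dimension two and compare the H1 and H2 barcodes separately with those of an ideal torus. H1 should contain two bars that clearly outlast the rest, representing two independent loops, and H2 should contain one, representing the enclosed cavity. Both must match well for her to call the cloud a torus. She should run the analysis once, as planned, and put that barcode in the handout.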